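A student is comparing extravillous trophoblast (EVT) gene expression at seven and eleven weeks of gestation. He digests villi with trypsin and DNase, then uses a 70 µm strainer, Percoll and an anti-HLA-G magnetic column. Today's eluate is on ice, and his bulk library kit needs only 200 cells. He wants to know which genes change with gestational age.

**Why should he not simply lyse a portion of the eluate?**

It may include syncytiotrophoblast fragments, which are weakly HLA-G positive and can pass all three purification steps. Each holds around 5–15 nuclei, so a few can supply considerable RNA. Differences in digestion could then masquerade as an effect of age. Another column may just recapture them.

**How should he obtain his 200 cells?**

He should first view an aliquot with bright field and Hoechst, measuring several hundred objects to distinguish small, single-nucleus EVTs from larger multinucleated bodies. Next, he should spread the remainder thinly and collect only small cells by micropipette under the microscope. After checking the collection again, he can wash and lyse it. Some fragments should go into a separate reference tube.

**How can he tell whether separation worked?**

Support for this procedure is limited, so he should verify that HLA-G and MMP2 are high and CGB-family transcripts are much lower than in the reference. CSH1 and PSG transcripts cannot establish contamination, because EVTs also express them.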